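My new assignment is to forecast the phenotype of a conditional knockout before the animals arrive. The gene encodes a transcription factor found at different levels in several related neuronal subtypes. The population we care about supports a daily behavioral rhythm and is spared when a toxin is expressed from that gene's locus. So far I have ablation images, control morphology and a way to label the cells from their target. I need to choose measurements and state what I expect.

Most people would start by writing "no change" beside the spared cells. Yet all I know is that they did not make a lethal dose of toxin. They might still make enough factor to depend on it.

Everything turns on their actual expression, so I will start there. I will back-label them in controls, do fluorescent in situ hybridization, and score each cell as mean intensity less background. Knockout tissue will reveal nonspecific signal. If a sensitive assay comes up empty, I can return to expecting no direct effect.

Otherwise, I will line up the subtypes by expression and see which traits track it. Suppose somas and arbors get smaller as expression falls. I should then predict shrinkage in my population too. Being last in the normal series does not stop it from going lower, although it should remain recognizable and some traits may stay put.

I will log every cell's location, compare like regions, and see whether areas with more expression change more. An unusually small cell gets a marker and stratification check before I call it mislabeled. I also need cell counts, since losing large cells would lower the average too.

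For behavior, merely asking whether animals entrain would hide a partial defect. I will give them wheels for three weeks at 100 lux on a 12:12 schedule and score the closing eight days. I expect the chi-square periodogram peak to drop, onsets to come earlier and scatter more, and light-phase counts divided by total counts to rise. Period and total running should stay similar.

Support for this is thin, coming from one factor, and the sublethal dose is an inference. I will commit to a direction and let a pilot set the magnitude. To pin any effect on gene loss within these cells, I will need a deletion limited to their projection.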